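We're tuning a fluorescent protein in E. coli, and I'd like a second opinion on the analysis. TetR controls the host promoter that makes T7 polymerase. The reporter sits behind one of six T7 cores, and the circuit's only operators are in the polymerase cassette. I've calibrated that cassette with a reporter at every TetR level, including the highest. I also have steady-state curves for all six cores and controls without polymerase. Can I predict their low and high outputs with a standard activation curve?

Yes, you can. An extra leak term is needed when a repressor binds the T7 promoter itself, because some output proportional to polymerase drive then survives saturating repressor. Your operators are all in the polymerase cassette. TetR changes how much polymerase is made, and the T7 cores simply respond to that amount.

Proceed with G = β + αx^m/(1 + x^m), where x = T/K_A.

1. Convert each TetR setting to relative polymerase level T with your calibration. Use the measured value at full repression, since the cassette may still make a little polymerase.

2. Take background β from the controls without polymerase, checking each construct separately.

3. Fit maximum α, exponent m and activation constant K_A on a core that reaches saturation, leaving m free.

4. Keep α and m, and fit only K_A for the other cores, using their subsaturating points.

5. Compare predictions with a few withheld measurements on a log scale.

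Stronger cores may be brighter at full TetR. The ordinary curve already accounts for that through residual polymerase, so you have no additional coefficient to fit.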